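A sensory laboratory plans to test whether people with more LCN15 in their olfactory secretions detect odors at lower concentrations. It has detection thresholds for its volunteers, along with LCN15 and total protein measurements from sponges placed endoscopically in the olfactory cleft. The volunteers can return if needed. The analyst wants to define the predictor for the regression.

Let f be the fraction of sampled protein from olfactory secretions, and G their LCN15 content per unit protein. Neglecting other LCN15 sources, the measured ratio is fG. Saline cancels out, but respiratory protein lowers f, and neither precise placement nor high yield excludes it.

Therefore, resample by head-down lavage. Instill 1 mL of 37°C saline into one nostril of a volunteer kneeling forehead to floor, wait one minute, and collect on standing. Use this fluid's ratio, expecting roughly tenfold higher values. Evidence is limited, so compare both methods against respiratory mucus.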